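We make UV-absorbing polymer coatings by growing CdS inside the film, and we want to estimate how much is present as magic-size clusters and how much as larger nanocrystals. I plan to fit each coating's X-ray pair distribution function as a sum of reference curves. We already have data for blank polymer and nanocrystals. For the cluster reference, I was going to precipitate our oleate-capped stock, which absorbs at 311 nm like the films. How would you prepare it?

Start a fresh reference batch using phenylacetic acid to prepare the cadmium precursor. Your oleate stock may partly turn into ordinary dots as you purify it. The cluster curve would then contain some nanocrystal signal, and your fits would tend to overstate the coatings' cluster content.

Adapt the oleate conditions: 4:1 cadmium to sulfur, 30 mmol/kg sulfur in octadecene, and 20 minutes at 180 °C under nitrogen, stopping before dots nucleate. Incubate at 4 °C until absorption levels off, allowing roughly 20 hours initially.

Experience with phenylacetate differs among groups, so rehearse the isolation on an aliquot. Wash only enough to remove free ligand. Through every wash and drying, the band should hold its position and gain no long-wavelength tail.

Vacuum-dry quickly without heating, then store and measure cool, because at 50 °C even the solid can change into the 322 nm isomer. Accept the reference if its spectrum survives scattering and its sharp correlations end by 10–20 Å. Remember that matching absorption suggests, without proving, that reference and coating share a core.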